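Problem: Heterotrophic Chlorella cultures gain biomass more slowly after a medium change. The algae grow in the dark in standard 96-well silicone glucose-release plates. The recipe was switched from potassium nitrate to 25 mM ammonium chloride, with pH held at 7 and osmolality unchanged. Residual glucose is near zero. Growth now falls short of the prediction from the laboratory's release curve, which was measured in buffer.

Likely cause: The new nitrogen source has reduced the carbon feed. Potassium nitrate leaves delivery from the standard matrix intact, whereas ammonium removes about half of the measurable glucose supply. The loss grows up to around 20 mM and then holds steady. Even a buffer matched for pH and osmolality consequently predicts about twice too much. Glucose may be reacting with ammonia inside the silicone, but this explanation is tentative.

Check: Incubate both recipes without algae in the plates you use, at culture temperature. At intervals spanning a run, assay three fresh wells per recipe and correct for evaporation by weight. Fit glucose mass = rate × time + intercept, retaining the intercept for the early burst. Discard saturating readings, which begin near 13 mg per well with ammonium.

Remedy: Recalculate expected growth from each recipe's own fit before blaming the algae. Changing to ammonium sulfate will not help. A reformulated high-release silicone is nearly independent of ammonium, pH and osmolality, but it feeds faster and must also be calibrated in your medium.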